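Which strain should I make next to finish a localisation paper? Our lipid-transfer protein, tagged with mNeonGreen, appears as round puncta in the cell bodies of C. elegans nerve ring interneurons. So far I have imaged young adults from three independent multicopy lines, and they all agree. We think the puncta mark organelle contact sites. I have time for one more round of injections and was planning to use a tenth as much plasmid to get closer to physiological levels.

Use that round to make a tag-only control and a monomeric EYFP version of your fusion. Dilution alone cannot settle this, and neither can moving the tag. Free mNeonGreen is monomeric in vitro, yet it forms largely immobile foci in some worm neuronal cell bodies. Multicopy expression makes them obvious, and even a single copy gives weak ones. All three of your lines could share that artefact.

For the control, drive mNeonGreen alone from your promoter at a matching level. Image the same interneurons at the same age, avoid saturation, and compare how large and frequent the foci are.

For the swap, confirm that your EYFP carries A206K. That form stays diffuse even when overexpressed, whereas ordinary EYFP and mCherry can both form foci. Compare it with the mNeonGreen fusion at similar expression, preferably with both at single copy or the endogenous locus.

Believe the puncta if they survive at near-native levels with the new tag, are missing from the control, and overlap a contact site marker. Otherwise, report possible tag aggregates. Support for this warning is limited to unfused tags in head neurons, so let your controls decide.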